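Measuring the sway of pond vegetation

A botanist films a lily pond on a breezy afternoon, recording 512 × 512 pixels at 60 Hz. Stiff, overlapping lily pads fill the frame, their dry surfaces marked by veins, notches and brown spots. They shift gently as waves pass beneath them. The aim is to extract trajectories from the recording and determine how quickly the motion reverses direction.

Use ordinary Kanade-Lucas-Tomasi tracking, with a 31 × 31 window, three pyramid levels and a forward-backward error limit of 0.25 pixels. A window near 129 pixels, one level and an 8-pixel limit are intended for bare rippling water, where similar, changing crests can cause false jumps and strict checking rejects most trajectories. Here the image consists of leaves. Their spots and edges persist between frames, giving each small patch a recognizable match. Enlarging the window would merely blend the movements of neighboring pads and slow the computation.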